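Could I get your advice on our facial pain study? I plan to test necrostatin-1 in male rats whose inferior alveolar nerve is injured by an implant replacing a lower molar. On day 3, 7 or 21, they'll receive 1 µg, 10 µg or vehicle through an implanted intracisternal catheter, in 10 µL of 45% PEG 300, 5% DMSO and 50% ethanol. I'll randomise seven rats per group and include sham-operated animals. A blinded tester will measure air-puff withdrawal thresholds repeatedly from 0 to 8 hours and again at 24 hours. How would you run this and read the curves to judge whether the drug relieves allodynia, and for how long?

An air-puff threshold depends on the rat both sensing the puff and being able to respond. Pain relief raises it, but so do conduction block, sedation and brainstem damage, so consider what your injection would do without any necrostatin-1.

The 0.5 µL of DMSO is a minor concern, although 45% PEG 300 is strongly hyperosmotic. The larger problem is 50% ethanol, a concentration used for neurolysis. Each injection puts about 4 mg, at roughly 8.6 M, beside the medulla. Even mixed through roughly 300 µL of cerebrospinal fluid, that would approach 300 mM, well above intoxicating levels. Ethanol clears quickly, but tissue at the catheter tip meets it barely diluted. I would expect acute irritation or sensory and motor depression, with a risk of respiratory compromise and lasting injury.

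Vehicle alone could therefore raise thresholds for hours or leave them abnormal at 24 hours. A matched vehicle group would reveal this, but subtraction cannot recover a drug effect once thresholds reach the cutoff or the pathway is damaged.

I would reformulate before running this. Your top dose needs only 1 mg/mL, so try minimal DMSO with hydroxypropyl-β-cyclodextrin in artificial cerebrospinal fluid, confirming solubility, pH and osmolality. Pilot that vehicle against artificial cerebrospinal fluid alone in sham and injured rats, checking thresholds, breathing and motor performance. Then use separate cohorts for days 3, 7 and 21, confirm allodynia before dosing, and test at about 30 minutes, hourly to 8 hours, and at 24 hours. Relief is a rise towards sham thresholds beyond time-matched vehicle, ideally dose-related, with normal motor function. Its duration is the interval over which that difference persists, so an effect present at 8 hours and absent at 24 ended somewhere between them.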